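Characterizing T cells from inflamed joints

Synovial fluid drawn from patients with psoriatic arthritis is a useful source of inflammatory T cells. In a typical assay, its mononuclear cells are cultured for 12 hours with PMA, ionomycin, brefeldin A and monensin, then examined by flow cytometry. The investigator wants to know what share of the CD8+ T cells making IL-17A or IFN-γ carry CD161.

Although CD161 is a surface receptor, this assay requires staining it after permeabilization. Strong stimulation removes much of it from the membrane, apparently by internalization, so conventional staining scores many responding cells as negative. Giving the antibody access to the cell interior recovers at least part of the signal.

Apply a viability dye and surface-stain CD3 and CD8. Fix and permeabilize with a Foxp3/transcription factor buffer set, then block Fc receptors. Add anti-CD161 clone DX12, which still binds after this treatment, alongside the cytokine antibodies in permeabilization buffer for 30 minutes at 4°C. Wash twice in that buffer, acquire, and gate against permeabilized fluorescence-minus-one controls.

For each cytokine, divide CD161+ CD8+ producers by all CD8+ producers. The result represents combined surface and intracellular CD161.

Evidence on the extent of recovery is limited, so try both staining orders on stimulated and unstimulated cells from a few fluids. The ratio of stimulated to unstimulated CD161+ frequency should lie nearer one when staining follows permeabilization.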